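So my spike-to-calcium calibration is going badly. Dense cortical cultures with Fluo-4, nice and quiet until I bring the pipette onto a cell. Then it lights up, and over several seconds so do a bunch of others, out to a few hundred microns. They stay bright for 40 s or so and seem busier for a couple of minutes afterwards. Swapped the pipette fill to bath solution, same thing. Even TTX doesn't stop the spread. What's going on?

You're most likely triggering a calcium wave mechanically. Pipette outflow and indentation open mechanosensitive channels in the neuron, producing a long calcium plateau that spreads to neighbours, probably through gap junctions, without needing spikes. Responding neurons can stay more excitable for minutes after the glow fades. An ATP-driven astrocytic wave could also contribute, and Fluo-4 AM loads astrocytes well, so check which cells light up.

My first suspect is the jet from your positive pressure, which would persist with either fill. Next is the tip pressing into the neuron or the glia beneath, followed by outright cell rupture, which usually leaves a cell permanently bright or suddenly empty of dye. To separate them, use fresh fields to compare hovering just above a cell at your usual pressure, hovering without pressure, and touching without pressure. A wave while hovering under pressure implicates the jet, whereas one that needs contact points to your approach.

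For the next attempt, drop to about 10 mbar well before reaching the cells, pick a soma that sits above the glial layer, and cover the last 10 µm at roughly 1 µm/s. Stop at the first resistance rise and use gentle suction for a loose seal. Even this can evoke a weak plateau, so image throughout and wait ten minutes (at least five), checking that fluorescence and firing have settled. Restart the clock after any further approach, including failed ones. Use a coverslip that hasn't seen TTX, keep perfusion at 1 to 2 mL/min, and move about 1 mm between cells.

If large waves persist, try apyrase at 10 to 20 U/mL or the P2Y1 antagonist MRS2179 at 10 to 30 µM. A smaller wave supports ATP as a messenger, although the touched cell may still respond. Carbenoxolone tests for gap junctions, though not selectively. I'd keep these as diagnostics because they can alter neuronal activity. Your fallback is field stimulation with 1 ms pulses in CNQX and APV, checking in a few cells that each pulse gives one spike.

Exclude the wave and recovery periods from your existing calibration, neighbours included, since spike-independent calcium and glial fluorescence distort ΔF/F per spike. Seal times and a background ring around each soma will help you flag them.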